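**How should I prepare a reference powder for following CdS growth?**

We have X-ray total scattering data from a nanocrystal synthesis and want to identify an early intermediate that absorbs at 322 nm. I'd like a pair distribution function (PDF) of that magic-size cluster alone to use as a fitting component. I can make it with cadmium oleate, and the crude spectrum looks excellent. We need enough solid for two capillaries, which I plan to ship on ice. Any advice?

Most people would precipitate that oleate batch and dry it. Unfortunately, the cleanup itself can create regular quantum dots. Your reference would then contain dot signal, and your fits could assign real dots to the intermediate. I would make a fresh batch with phenylacetate, which tolerates purification. Skip the ice, too, because cooling favors the 311 nm isomer.

Use phenylacetic acid when you prepare the cadmium precursor. Borrow the oleate recipe initially (Cd:S of 4:1, elemental sulfur at 30 mmol/kg in octadecene, nitrogen, 180 °C, 20 minutes), then tune it for the different solubility and reactivity. Take it off the heat before dots appear. Incubate until the peak stops rising. For oleate, 60 °C gives your isomer, whereas roughly 20 hours at 4 °C gives the other.

Next, practice on a small portion. Oleate clusters come down with 3:1 isopropanol to toluene by volume, but alcohol can push them toward 311 nm, so test an aprotic antisolvent as well. Run spectra on the crude, each washed fraction and the dried solid. You want an unmoved peak around 10 nm wide and no added absorption on its red side. Stop washing once free ligand is gone.

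Dry fast under vacuum and minimize the wait. Even powder can go to 311 nm at 15 °C and return at 50 °C, so time the conversion and choose drying, shipping and measurement temperatures accordingly.

After scattering, take another spectrum. Your PDF should lose its sharp features by 10–20 Å, or you should suspect dots. The 2.46 and 4.15 Å peaks belong to both isomers, so examine 5–17 Å. Yours should have a split feature near 8 Å.

Labs have had mixed luck with this, and the evidence is qualitative, so let your aliquot decide. Also, matching absorption doesn't prove your reference has the intermediate's core.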